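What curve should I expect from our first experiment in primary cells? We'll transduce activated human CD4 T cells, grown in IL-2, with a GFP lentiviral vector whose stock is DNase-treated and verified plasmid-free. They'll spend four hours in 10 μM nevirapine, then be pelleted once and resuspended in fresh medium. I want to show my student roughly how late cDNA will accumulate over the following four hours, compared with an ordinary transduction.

The usual concern with this assay is plasmid masquerading as new cDNA, but your verified stock takes care of that.

I would concentrate on the fact that your whole observation window falls just after a drug exposure. Replacing the liquid outside a cell doesn't necessarily restore conditions inside it. Some compound may remain, the arrested machinery may lose competence, or the cell itself may have changed.

For you, the arrested machinery is the vector's reverse transcription complex. The dose is about a hundred times the half-inhibitory concentration, so 10% retention would slow synthesis roughly elevenfold. If your student expects the waiting particles to surge ahead, a shallow curve could get a perfectly good stock thrown away.

In 293T cells, this same pulse leaves synthesis suppressed after a medium change, beyond what modelled particle decay accounts for. The evidence is narrow and the cause unsettled, so your T cells might recover faster. My provisional drawing would still be flat or slowly rising, shallower than the start of an ordinary transduction.

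To settle it, add an untreated culture and one kept in nevirapine throughout, and pellet all three alike. Assay early as well as late cDNA at resuspension, each hour and the next morning, normalizing to a single untreated reference. The continuous culture should reveal leakage, and the morning sample should help separate postponed synthesis from lost synthesis. Have your student compare the recovery slope with the untreated initial rise before labelling resuspension as the restart.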